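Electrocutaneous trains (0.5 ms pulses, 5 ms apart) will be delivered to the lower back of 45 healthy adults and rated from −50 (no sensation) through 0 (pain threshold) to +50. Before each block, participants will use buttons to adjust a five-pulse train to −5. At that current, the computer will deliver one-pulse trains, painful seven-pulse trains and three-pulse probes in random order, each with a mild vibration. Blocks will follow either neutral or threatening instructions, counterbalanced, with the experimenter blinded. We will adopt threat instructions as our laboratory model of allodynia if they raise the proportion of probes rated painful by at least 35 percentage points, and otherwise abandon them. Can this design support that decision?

The decision requires probes that are normally nonpainful, yet close enough to threshold for a real effect to carry many across it. Counterbalancing and blinding address order and experimenter effects. With 45 participants and an assumed 30-point standard deviation of paired differences, the standard error would be about 4.5 points, which is adequate except near the cutoff.

Calibration predicts later ratings when the stimulus is experienced under the same conditions. Here it uses five pulses under the participant's control, whereas testing uses three pulses, delivered unpredictably among painful trains and accompanied by vibration. Fewer pulses and vibration should tend to reduce pain. Losing control and predictability can increase it, since people often accept stronger currents when adjusting them personally. Nothing ensures that these influences balance.

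If neutral probes are already painful on more than 65% of trials, a 35-point rise is impossible. If they instead sit near −20, even a ten-unit increase might carry few across zero. The neutral blocks would reveal either problem, but too late to rescue the test.

Repeating the adjustment before each block adds a further risk. If threat instructions precede it, or carry over from an earlier block, a sensitized participant will choose a lower current to reach −5. The procedure then subtracts the very effect being measured. Random trial order cannot correct this, because every train in the block uses that current.

The design therefore cannot support the decision as it stands, since an effective manipulation could be abandoned. Calibrate the three-pulse probe itself before any threat instruction, using computer-delivered, randomly mixed trains with vibration, until it is painful on only about 10–20% of trials. Then hold that current fixed across both conditions and apply the 35-point rule.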